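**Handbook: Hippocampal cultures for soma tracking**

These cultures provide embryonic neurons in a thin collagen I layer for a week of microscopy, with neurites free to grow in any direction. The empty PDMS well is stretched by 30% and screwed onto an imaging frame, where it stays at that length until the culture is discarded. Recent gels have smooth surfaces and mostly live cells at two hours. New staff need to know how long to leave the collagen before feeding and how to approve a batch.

Let the collagen set fully in the ordinary way. Stretched moulds can cause delayed neuronal death when they are released after gelation, compressing the finished network and the cells inside. Protocols that use recoil to align fibrils therefore release at about five minutes, while the mixture is partly liquid. Here the well keeps one length from loading to disposal. The gel experiences no recoil, so there is no release to schedule.

1. Coat the well for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse and dry it. This helps collagen stay attached to the silicone during medium changes.
2. Mount the empty well and tighten the frame. Mounting it first means that the collagen forms in its final shape.
3. Prepare neutralized 2.5 mg/ml collagen with 2–4 million cells/ml on ice. The cold slows assembly long enough for even mixing and pipetting.
4. Fill the well and place it directly at 37 °C for 30 minutes. A timed hold on the bench would serve no purpose, because no fibrils need to be reoriented.
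5. Add warm medium gently once the gel is firm. Feeding sooner could dilute or displace the collagen.
6. Stain a spare gel at two hours. This reports on immediate damage from dissociation and casting, and the recent results suggest that both are going well.
7. Approve the batch on day 3 or later using routine live/dead staining and a metabolic assay on spare gels. Any primary culture can decline for ordinary reasons, such as poor tissue or medium, so investigate those if survival is low.
8. Image the cultures on their frames. Expect neurites with no strong shared direction, since holding silicone at a constant stretch does not compress collagen cast onto it. That pattern suits soma tracking, and the procedure needs no adjustment.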